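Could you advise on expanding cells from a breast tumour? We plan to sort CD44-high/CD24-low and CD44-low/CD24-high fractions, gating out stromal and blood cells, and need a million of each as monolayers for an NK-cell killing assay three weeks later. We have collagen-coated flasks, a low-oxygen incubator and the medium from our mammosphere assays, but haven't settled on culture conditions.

Your stromal gate reduces fibroblast carry-over, but keep stromal markers in later stains, since stray fibroblasts thrive in serum and can also be CD44-high/CD24-low.

What concerns me is keeping two cell states distinct through weeks of growth. It is tempting to choose whatever enriches the rarer one, yet a medium can do that by killing its neighbours, without stabilising anything. Your sphere medium might leave you one mixed target population and nothing to compare it with.

Attached ras-transformed mammary cells can behave that way: in mammosphere medium, stem-like cells generate epithelial CD44-low/CD24-high cells within a fortnight, and sorted non-stem cells die. With serum and supplements, both can stay true for roughly a month. The reason is unknown, other labs' findings vary, and primary cells may differ.

Run a 14-day pilot on your collagen, with both fractions in each candidate medium. Include DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Choose by viability, morphology and CD44/CD24 staining, then repeat the staining weekly and on the day you add NK cells.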